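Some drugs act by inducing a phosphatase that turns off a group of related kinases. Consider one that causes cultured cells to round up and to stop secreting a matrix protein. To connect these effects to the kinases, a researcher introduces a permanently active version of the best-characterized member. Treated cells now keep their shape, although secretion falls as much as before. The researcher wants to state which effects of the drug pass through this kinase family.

Silence each expressed family member individually, and test the phosphatase, before attributing secretion to anything outside the family. Verify that each knockdown leaves the other members intact, then score shape and secretion in the same cultures. If shape tracks the member you supplied and secretion tracks another, the isoforms have different jobs. Use combined knockdowns when single ones have no effect.

The rescue alone cannot reveal this arrangement, because the drug continues to suppress every member you did not supply. However convincingly shape recovers, secretion may simply need one of those.

To test the upstream connection, deplete the phosphatase and, separately, the drug's receptor during treatment. Preserved secretion places the effect downstream of them, although the phosphatase may have targets in other families. Two unrelated inhibitors of the entire kinase family should also lower secretion without the drug.

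Agreement among these tests makes the other isoform the probable route, and rescue with its active form checks that assignment. Look elsewhere if secretion withstands confirmed inhibition of the family or stays low with all relevant members restored.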